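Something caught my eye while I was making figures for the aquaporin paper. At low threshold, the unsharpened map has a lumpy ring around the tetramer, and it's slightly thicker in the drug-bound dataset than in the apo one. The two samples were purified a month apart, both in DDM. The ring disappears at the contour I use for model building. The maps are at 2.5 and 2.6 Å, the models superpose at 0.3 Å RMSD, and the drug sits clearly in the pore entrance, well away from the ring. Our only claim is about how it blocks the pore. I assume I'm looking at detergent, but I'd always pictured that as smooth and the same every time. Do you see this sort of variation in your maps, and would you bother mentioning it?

Yes, that's the DDM belt, and this much variation is normal. The micelle is disordered, so the map shows an average of many arrangements, with noise and some partly ordered detergent or lipid making it lumpy. Any symmetry you imposed repeats those lumps around the ring, which makes them look more meaningful than they are.

Its apparent thickness depends on how much detergent and lipid came through each purification, and also on map scaling, masking and ice thickness. At low threshold, a small contour change moves the edge a long way, and the same sigma level isn't equivalent between maps. With models agreeing to 0.3 Å and clear drug density well away from the ring, nothing here affects your pore-blocking claim.

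I wouldn't discuss the difference or do further experiments. If the ring appears in a figure, a legend line such as "The detergent micelle is shown in gray at a low contour level" is enough. For that panel, low-pass filter both maps to about 8 Å, contour them so the protein envelopes match, and show the belt as a transparent surface around the high-resolution protein. It will look much smoother and mark the membrane position nicely. State the filtering and contour levels, deposit the maps with the belt left in, and carry on with the figures.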